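Dear Mara,

A fisheries surveyor who logs fewer sightings far from the aircraft naturally assumes that distant fish are being missed. Yet spotters may simply be recording several faraway schools as one patch. Sightings then dwindle with distance while the total number of schools holds steady.

Microscopists meet something similar when they count fluorescent spots to follow a protein gathering on damaged mitochondria. Some cells collect it all into one or two large spots, so the count says little about how much has arrived. In both trades, a tally of objects stops measuring quantity once an object can hold many units. Now to your project.

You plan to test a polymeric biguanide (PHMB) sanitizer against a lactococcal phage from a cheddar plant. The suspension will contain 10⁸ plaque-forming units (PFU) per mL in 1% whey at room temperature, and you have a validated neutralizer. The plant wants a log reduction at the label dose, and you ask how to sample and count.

Any count of survivors assumes that they register separately. If a treatment draws them together, the count drops without anything dying. Your phages are the schools, and a plaque is the sighting: one infectious particle makes one, and so does a cluster of a hundred. In principle, that could earn the product two logs it doesn't deserve. Unlike the microscopist, who can measure spot area and brightness, you cannot read from a plaque how many particles founded it.

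PHMB can clump intact phages, and neutralizer validation won't reveal this, because that control never exposes phage to active sanitizer. So run three trials with a water control, sampling before addition and at 2, 10, 20 and 30 minutes. Dilute each sample immediately 50-fold into neutralizer, plate consecutive tenfold dilutions past the first expected blank, and calculate a titer from each.

If counts fall tenfold per step and titers never rebound beyond the control's scatter, report a reduction in PFU, and seek electron microscopy before calling it kill. If either check repeatedly fails, tell the plant that inactivation is not quantifiable and aggregation is suspected.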